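Fluid rinsed from a mouse's inflamed abdomen may contain the usual number of macrophages even when those cells move poorly. One possible explanation is that slower entry is offset by slower exit. A brief stimulus to leave can reveal the impairment.

A similarly uneventful reading occurs when yeast repackage repaired DNA. Fresh histone proteins arrive bearing a chemical tag, yet the tag fails to build up, probably because enzymes promptly strip it off. In each case, a steady quantity conceals a change in activity.

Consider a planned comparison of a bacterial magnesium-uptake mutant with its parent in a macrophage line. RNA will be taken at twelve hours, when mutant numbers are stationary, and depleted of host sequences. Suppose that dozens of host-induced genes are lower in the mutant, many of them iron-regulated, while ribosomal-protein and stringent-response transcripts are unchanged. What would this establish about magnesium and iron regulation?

Any claim of specificity depends on the unchanged quantities, and a quantity alone says little about how fast it is renewed. The ribosomal-protein transcripts correspond to the macrophage count and the histone tag, with new gene expression as the unseen process. The resemblance is one of inference: slower RNA decay is not established here, and sequencing can also hide a global decline by reporting shares of a total. A quiescent mutant would miss the parent's whole induction programme. If iron genes dominate that programme, the failure would masquerade as iron-specific repression.

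The result therefore establishes only lower expression. General unresponsiveness, documented for one species in macrophages, remains possible despite the normal transcripts. As with the migrating cells, the informative test is a short challenge. Equip both strains with an unrelated inducible reporter, and apply 300 ng/mL anhydrotetracycline for two hours, at one hour or twelve. Set thresholds from vehicle controls, count all bacteria by an independent label, and plate for viability. Compare with time-matched wild type, of which only a minority may respond. Pursue a regulatory link if the mutant remains inducible at twelve hours.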